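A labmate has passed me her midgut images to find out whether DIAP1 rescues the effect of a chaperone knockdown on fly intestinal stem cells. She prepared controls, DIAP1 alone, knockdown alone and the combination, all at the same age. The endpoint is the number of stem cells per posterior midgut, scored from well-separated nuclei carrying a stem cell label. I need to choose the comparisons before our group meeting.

DIAP1 would complicate matters if I were interpreting area or outline, since it can enlarge these cells and larger cells are more convoluted. Here I am counting distinct nuclei, and a cell counts once whatever its size, so the ordinary analysis is right.

I will run Mann–Whitney tests on counts per gut, comparing knockdown with control for loss and the combination with knockdown for rescue. Comparing the combination with DIAP1 alone will show how complete any recovery is. Restored numbers would support loss through apoptosis, with no size matching required.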